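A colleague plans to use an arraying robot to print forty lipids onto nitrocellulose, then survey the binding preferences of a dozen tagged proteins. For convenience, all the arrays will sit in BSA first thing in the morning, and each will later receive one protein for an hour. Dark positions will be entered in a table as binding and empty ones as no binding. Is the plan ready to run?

Those empty positions cannot prove nonbinding. Hand-spotted PVDF is known to give faint, unreliable or missing spots when blocked first, and clearer ones after 1.5 hours in blocker and protein together, with the longer incubation possibly helping. Immersing dry arrays directly in fresh BSA containing protein is also the best bet here, but nitrocellulose needs a check. Compare both orders on replicate arrays with controls, matching protein incubation times and exposure. Retain the morning block only if its signal is at least as strong or the combined step lights up negative controls. Then run the survey and confirm new binders independently.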